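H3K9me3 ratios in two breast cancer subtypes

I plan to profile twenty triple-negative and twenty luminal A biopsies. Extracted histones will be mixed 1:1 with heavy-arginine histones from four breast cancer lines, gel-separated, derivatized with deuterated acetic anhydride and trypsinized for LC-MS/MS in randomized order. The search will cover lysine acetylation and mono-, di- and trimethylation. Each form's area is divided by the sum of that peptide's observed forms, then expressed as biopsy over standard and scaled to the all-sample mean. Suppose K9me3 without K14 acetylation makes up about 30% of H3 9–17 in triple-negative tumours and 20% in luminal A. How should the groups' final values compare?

If this comparison came out wrong despite a well-behaved heavy standard and randomized runs, I would look first at the denominator. Forms outside your search, such as those phosphorylated at S10, are left out of the sum, which inflates the remaining fractions. The standard cannot correct an omission that differs between biopsies, and triple-negative tumours do proliferate faster. However, turning a true 20% into an apparent 30% would require about a third of the peptide to be hidden in that group, with almost none hidden in luminal A. Heavy S10 phosphorylation is largely confined to mitotic cells, roughly a few percent at most, and other omitted modifications are scarce. The likely distortion is around a percentage point or less.

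The other place I would look is peak assignment, because trimethylation and acetylation differ by only 0.036 Da. Confusing K9me3 with a singly acetylated form could matter, since K14 acetylation is abundant. But high-resolution MS separates those masses, and the trimethylated peptide keeps its charge and elutes earlier. Your chemical acetyl groups are also 3 Da heavier than natural ones. Derivatization restricts trypsin to arginines, so every form yields the same KSTGGKAPR backbone, with one labelled arginine in the standard. I see no reason to expect misassignment or unequal cleavage to drive the result.

The triple-negative values should therefore be about 1.5 times the luminal A values. The standard's fraction is a common divisor, so it cancels when you scale to the overall mean. With twenty biopsies per group, that mean corresponds to 25%, giving about 1.2 for triple-negative and 0.8 for luminal A, a log2 difference of about 0.58. Report this as the relative abundance of K9me3 without K14 acetylation, since total K9me3 would also include the K14-acetylated form.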